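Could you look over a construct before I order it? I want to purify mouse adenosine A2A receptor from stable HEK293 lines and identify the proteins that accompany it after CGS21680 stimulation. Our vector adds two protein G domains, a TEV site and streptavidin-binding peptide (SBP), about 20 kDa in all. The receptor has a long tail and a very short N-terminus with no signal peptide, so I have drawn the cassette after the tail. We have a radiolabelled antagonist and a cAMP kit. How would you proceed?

Move the cassette to the N-terminus, and confirm agonist potency before you purify anything. The tail lies on the side where G proteins and regulators bind, and its length is no assurance that it will tolerate a tag. On human A2A, this cassette at the C-terminus costs roughly twentyfold in cAMP potency while leaving antagonist affinity normal, probably by hindering Gs coupling. The short N-terminus accepts it with normal signalling. That evidence comes from the human receptor in one cell type, so steps 2 and 3 are your test of the mouse protein.

1. Order the construct as promoter, Kozak sequence and start codon, two protein G domains, TEV site, SBP and full-length receptor with its native stop codon. SBP will then stay on the receptor after cleavage. Start without an added signal peptide.

2. Isolate about three stable clones, along with untagged receptor controls. Determine Kd and Bmax by antagonist saturation binding. Compare lines with similar Bmax, since spare receptors can disguise weak coupling.

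3. Run complete CGS21680 concentration-response curves for cAMP, because a single saturating dose can look normal despite lost potency. Calculate EC50(tagged)/EC50(untagged). Continue only if the ratio is near one, allowing for the spread between clones, and the maximum responses are comparable. This is the deciding test.

4. Solubilise membranes in 0.1–0.5% dodecyl maltoside at a detergent-to-protein mass ratio of 4:1 to 8:1. Clarify and dilute to 0.1–0.2% detergent. Capture on IgG, release with TEV protease, recapture on streptavidin and elute with biotin. Take untransfected cells through the same procedure to identify background proteins.

5. Measure how much receptor reaches the surface. Even a line that signals well yields immature receptor from the endoplasmic reticulum, so chaperones in your eluate need not belong to the pool that responded to agonist.

If you later study phosphorylation, ubiquitination or internalisation, validate each separately.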